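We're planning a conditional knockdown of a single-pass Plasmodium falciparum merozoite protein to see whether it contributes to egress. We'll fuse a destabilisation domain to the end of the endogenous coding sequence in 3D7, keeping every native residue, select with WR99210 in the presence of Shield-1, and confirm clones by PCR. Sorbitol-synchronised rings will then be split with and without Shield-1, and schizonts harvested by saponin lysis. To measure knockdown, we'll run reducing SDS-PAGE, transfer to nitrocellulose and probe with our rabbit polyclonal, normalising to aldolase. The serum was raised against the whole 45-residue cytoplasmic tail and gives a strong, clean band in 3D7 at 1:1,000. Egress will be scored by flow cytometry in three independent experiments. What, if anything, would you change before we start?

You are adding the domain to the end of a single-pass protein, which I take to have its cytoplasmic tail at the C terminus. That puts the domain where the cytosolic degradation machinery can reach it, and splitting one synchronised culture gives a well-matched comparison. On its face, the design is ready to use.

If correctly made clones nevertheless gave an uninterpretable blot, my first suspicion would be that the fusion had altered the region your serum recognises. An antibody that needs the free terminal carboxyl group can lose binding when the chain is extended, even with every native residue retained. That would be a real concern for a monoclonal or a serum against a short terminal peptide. Does a polyclonal against 45 residues escape that concern? It does only if the rabbit responded well to internal sites, and nothing you have tells us so. A strong band in 3D7 would look the same if nearly all the binding were at the very end. SDS can unfold the added domain, but it cannot give back a free terminus.

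I cannot work out whether your serum is of that kind, so this is a risk rather than a prediction. It would be costly, though. Both lanes would be blank, and you could not distinguish a fusion that was never made from one that was degraded or was present throughout. Aldolase and PCR would look normal in every case.

I would therefore change the detection method and measure knockdown with an antibody against the destabilisation domain or a region outside the tail. Before interpreting any withdrawal, run parental 3D7 beside a clone kept on Shield-1, and require a band about 12 kDa above the native size in the clone. The rest can stay as planned. I am confident that this is worth doing, even though your serum may turn out to work.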